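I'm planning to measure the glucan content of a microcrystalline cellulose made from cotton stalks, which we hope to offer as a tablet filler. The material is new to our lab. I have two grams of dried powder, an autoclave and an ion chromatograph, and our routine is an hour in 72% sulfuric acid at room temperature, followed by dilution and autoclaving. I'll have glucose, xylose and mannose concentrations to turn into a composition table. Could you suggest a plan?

Build the plan around how much of the weighed powder you recover. An hour's swell leaves Emcocel HD90, a hardwood microcrystalline cellulose, partly undissolved, so its glucan reads low, and scaling sugars to 100% conceals this. That evidence covers only one batch, so test your own material.

Weigh triplicates of about 5 mg, alongside Avicel PH-101, which hydrolyses almost completely. Wet each fully with 50 µL of 72% acid and swell for an hour, mixing occasionally. Carefully add 1.45 mL of water, autoclave at 121 °C for an hour, centrifuge and look for a pellet. Analyse the supernatant, multiply hexose masses by 0.90 and pentose masses by 0.88, and divide their sum by the dry mass.

If there is no pellet and recovery matches Avicel's within replicate scatter, keep your routine. Otherwise, consider lignin, extractives, moisture and sugar degradation, and test ball-milling together with a four-hour room-temperature swell. Adopt that treatment if glucose rises without loss of xylose or mannose, and put any remaining shortfall in your table.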